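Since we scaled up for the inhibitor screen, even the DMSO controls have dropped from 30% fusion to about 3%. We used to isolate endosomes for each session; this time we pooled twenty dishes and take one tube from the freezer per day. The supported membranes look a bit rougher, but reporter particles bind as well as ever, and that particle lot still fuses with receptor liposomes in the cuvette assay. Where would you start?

I'd start with the freezing. Thawed endosomes can form rougher membranes that still bind particles but support little fusion, possibly because they no longer spread into a proper bilayer. Binding is much less demanding than fusion, and your cuvette result largely clears the particles. Store the next prep at 4 °C, where endosomes can stay usable for up to two weeks, and make membranes as needed.

Next I'd suspect the larger prep itself. Twenty dishes can overload a gradient or lengthen handling, bringing in other membranes and allowing proteolysis. The fix is to return to your original load per gradient and process smaller batches, quickly and cold. If DMSO is new with the screen, it comes third, though it is an unlikely explanation at 0.5% or less.

To separate these, make one fresh prep at the old scale. Keep half on ice, and freeze and thaw the other half exactly as you did the pool. Run both alongside a pooled tube that day, matching protein input and particle lot, and add a fresh channel without DMSO. If only the unfrozen material gives about 30%, freezing is responsible. If both halves work, blame the big prep or its time in storage. If fresh material works only without DMSO, lower the solvent concentration. Should everything fail, remake the buffers and check the fusion trigger, including the pH leaving the chamber if you use acid.

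If you must freeze, also try a small aliquot snap-frozen in liquid nitrogen with about 250 mM sucrose, thawed quickly and put straight on ice. If that preserves smoothness and fusion, confirm it survives a week or two at minus 80 before banking more. Otherwise, stagger your dishes to supply a new refrigerated prep at least every two weeks.

Pause the screen meanwhile, and plan to repeat the compounds already tested, since a 3% baseline leaves too little room to measure inhibition. Keep the frozen pool for westerns or binding controls, and require a smooth membrane and good DMSO control each session before you spend inhibitors. Fusion declines somewhat even at 4 °C, at a rate that may vary with cells and particles. Compare each compound with that day's control from the same prep, or aging will look like inhibition.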